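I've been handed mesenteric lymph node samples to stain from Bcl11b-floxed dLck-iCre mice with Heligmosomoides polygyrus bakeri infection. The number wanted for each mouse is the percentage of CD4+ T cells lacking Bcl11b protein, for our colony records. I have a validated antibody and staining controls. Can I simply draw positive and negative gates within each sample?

Cells that keep Bcl11b in these infected mice have a Th2 defect resembling that of the deleted cells. That would matter if I used them as a functional baseline, because I could miss the mutant cells' intrinsic defect. I would then need separately infected control mice and something like a mixed marrow chimera.

But I'm only counting them, so how well they work is irrelevant. I'll set the boundary with my staining controls, divide Bcl11b-negative events by all live CD4+ T cells, multiply by 100, and enter that figure for each mouse.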